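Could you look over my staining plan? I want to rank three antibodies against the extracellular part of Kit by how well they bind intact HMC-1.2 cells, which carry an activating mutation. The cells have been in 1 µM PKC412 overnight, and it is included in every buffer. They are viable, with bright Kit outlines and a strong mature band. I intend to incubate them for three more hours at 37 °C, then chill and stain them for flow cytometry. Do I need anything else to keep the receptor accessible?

Most people would keep the medium unchanged and run an ordinary antibody titration, and that is the right choice here.

Extra precautions matter when mutant Kit must stay at the surface while its kinase remains active. A clathrin inhibitor alone can then send it into raft-dependent uptake and degradation within about three hours. That calls for 50 µM Pitstop 2 plus 1 µg/mL filipin and a check of the mature band. Reports on this are mixed, so validate it in your cells if you ever need it.

Your cells, however, are in PKC412 throughout. Inhibiting the kinase already retains Kit at the surface, as your images and blot confirm. It also shuts off Kit signalling, but you are only measuring binding.

Finish the incubation with PKC412 present, chill the cells, and stain equal numbers with a dilution series of each antibody. Include an Fc receptor block, isotype controls and a viability dye. Gate on live single cells and compare the binding curves, noting in your report that they describe inhibitor-treated Kit.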